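Two samples can differ merely because different members got into them. In mosaic fly wing tissue, slow-growing cells occupy more space in females than in males, for no known reason. An unsexed treatment group with extra females can therefore suggest a rescue that never happened.

In dental plaque, ancient samples often contain an unrecognised sister species of a familiar gum bacterium. Pool the two, and their differences resemble evolution over time. Both errors are avoided by comparing like with like.

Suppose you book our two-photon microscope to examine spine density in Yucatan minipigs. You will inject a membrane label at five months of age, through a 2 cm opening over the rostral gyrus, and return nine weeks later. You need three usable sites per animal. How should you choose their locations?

Treat your sites as a population whose visible membership can change as the skull grows. Those that drop out will look like failed injections, and your spine counts will describe only the remainder. Larvae can be sorted by sex and genomes by species, but a covered site gives no image to sort, so plan ahead.

In young Yucatans, remodeling bone covers lateral cortex within 1–3.5 months and spares the medial side. Place all three sites toward the midline, spaced front to back, leaving room for our objective and avoiding the sagittal sinus and its veins. Bring a vessel map to the session. If a site is absent, trace it to the lateral rim and have the opening extended there before giving up on it.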